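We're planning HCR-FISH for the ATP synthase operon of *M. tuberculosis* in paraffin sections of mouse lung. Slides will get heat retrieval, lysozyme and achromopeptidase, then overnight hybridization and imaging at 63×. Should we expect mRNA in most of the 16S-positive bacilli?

Your readout assumes that the probe passes through everything around its target, and dense material can leave a target untouched. In antibiotic screens, glowing test bacteria can survive beside a potent producer, probably because the drug barely spreads through the agar between them.

For you, the intervening material is capsule and mycolic acid, which those treatments hardly address. Abundant 16S will probably show, while many transcribing cells may appear mRNA-negative.

Try removing the outer layers first, under RNase inhibition: amylase with pullulanase, then SDS, proteinase K, achromopeptidase and brief HCl. Add the mycolate esterases TDM hydrolase and lysin B for two hours, then 10 mg/mL lysozyme for one, and save heating until afterward. Reports from other labs conflict, so test this beside your protocol, judging by an mRNA you know is expressed.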